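Will processing really erase your signal? In brain sections prepared for laser dissection, ethanol and xylene seem certain to quench fluorescent labels. Yet labels fused to proteins that cross the membrane repeatedly still outline neurons. Soluble ones disappear, probably through leakage.

Detergent gels likewise seem certain to pull DNA off fixed p53 protein, because the fixative hardly reacts with DNA. Short duplexes stay on anyway, by unknown means. Both signals last where they are physically retained.

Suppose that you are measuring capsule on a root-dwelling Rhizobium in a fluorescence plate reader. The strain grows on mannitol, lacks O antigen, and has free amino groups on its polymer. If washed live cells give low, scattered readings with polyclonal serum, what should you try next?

Reconsider any treatment excluded only on suspicion, since a retained target often stays detectable. Here formalin is the feared treatment, and the capsule may resemble the soluble label, escaping and so being underestimated. Having no dependable anchor, it would need one supplied.

Fixing first strengthens polyclonal staining of amino-bearing capsule on deep-rough cells, probably by cross-linking it. In Rhizobium, this needs testing:

1. Split several cultures, including a polymer-negative strain.
2. Pellet one portion of each gently, without washing.
3. Agitate it overnight at room temperature in PBS with 0.5% formalin, then wash and stain.
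4. Compare with the portions stained live, and keep fixation if specific readings rise and tighten while negatives stay negative.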